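It is easy to misread a protein as unenriched at a worm embryo's division spindle when its signal merely matches fluorescent dextran. That supposedly passive tracer also collects there once the nuclear envelope breaks down, for reasons unknown, and the ratio cancels real accumulation.

Weathered rock can similarly seem to contain no new minerals once the extraction yield of fresh rock is subtracted. The fresh reference is unusually extractable, probably because it has just been crushed. In both cases, the reference already shows the change being sought.

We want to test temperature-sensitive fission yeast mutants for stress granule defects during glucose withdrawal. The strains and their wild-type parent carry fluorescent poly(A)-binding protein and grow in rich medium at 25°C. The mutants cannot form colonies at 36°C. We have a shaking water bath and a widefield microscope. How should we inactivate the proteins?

Any inactivation step also acts on the reference, and may give it the very phenotype we seek. Like dextran or fresh rock, the warmed parent would then mask real differences, although here by lowering the signal, which no recalculation restores.

In budding yeast, an hour at 37°C can itself suppress these granules, so ten minutes at 37°C or an hour at 33°C is preferable. In fission yeast this is only a suspicion, to be checked as follows.

1. Find when granules peak in the unheated, starved parent.
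2. Starve it after 0, 10, 20, 30 and 60 minutes in prewarmed 36°C medium, with fed controls.
3. If heating weakens induction, shorten or cool the hold without lengthening starvation.
4. Use the briefest shift that demonstrably inactivates the protein while keeping the parent's induction near its unheated value.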